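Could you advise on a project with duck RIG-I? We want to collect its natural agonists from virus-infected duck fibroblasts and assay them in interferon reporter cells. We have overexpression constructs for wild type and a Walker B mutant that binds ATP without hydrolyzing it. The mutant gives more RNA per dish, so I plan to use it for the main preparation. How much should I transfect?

Switch the main preparation to wild type. The mutant's RNA may well be essentially inactive, and tripling the dose is unlikely to rescue it. Hydrolysis lets RIG-I escape from host duplexes. Without it, plentiful rRNA apparently ties up the protein that would have captured viral agonists, so a larger harvest can contain much less of what you want.

That expectation comes from overexpressed human RIG-I, so run a pilot with the duck proteins. Pull down both, plus an irrelevant protein, from infected cells. Transfect about 250 ng of each RNA per well of a 24-well plate, and titrate the wild-type sample downward.

Subtract background and find the wild-type mass that matches the mutant signal. Divide it by 250 ng, then multiply by the mutant-to-wild-type ratio of RNA per recovered protein. A value near one means the agonists were merely diluted, while a much smaller value means they were lost. An undetectable signal gives only an upper limit.

Also look for 28S enrichment, measure viral RNA before and after pulldown, and mix the samples to exclude inhibition.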